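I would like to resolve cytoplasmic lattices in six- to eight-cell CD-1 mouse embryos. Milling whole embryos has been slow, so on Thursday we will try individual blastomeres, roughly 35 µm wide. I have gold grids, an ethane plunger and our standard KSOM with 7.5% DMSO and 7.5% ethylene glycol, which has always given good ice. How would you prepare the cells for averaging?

The change that matters is to finish at 2.33% of each cryoprotectant. Your standard medium would give good ice again, but it supplies about three times what these cells need, reducing the contrast available for particle alignment. Do not stop at 1.75%, where vitrification is incomplete.

Strip the zona with roughly 10 seconds in acidic Tyrode's and rinse five times in KSOM. Give the embryos up to 2 minutes at 37°C in PBS containing 0.5% trypsin and 1 mM EDTA. After five quick rinses in PBS with 4% BSA and 0.5 mM EDTA, separate the cells there using a 50 µm pipette.

Move them through KSOM with 1.75% of each agent and then 2.33%, for 3 minutes apiece. Deposit them well apart in 2–3 µL on glow-discharged 200-mesh gold R2/2 grids. Blot for around 6 seconds at 25°C and 95% humidity and plunge, ideally within ten minutes of beginning dissociation.

Plungers differ, so include doses slightly above and below 2.33%, and retain the lowest that consistently yields vitreous lamellae.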